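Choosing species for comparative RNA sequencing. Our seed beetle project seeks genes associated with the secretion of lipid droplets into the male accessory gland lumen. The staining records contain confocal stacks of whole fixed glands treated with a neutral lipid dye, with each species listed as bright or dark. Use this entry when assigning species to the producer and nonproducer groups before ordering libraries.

The natural first move is to call consistently dark species nonproducers. However, their gland walls may exclude dye in every individual, which would put producers in both groups.

1. List dark species as unknown, because replication repeats any barrier.
2. Puncture further glands and restain, so dye touches the secretion. Check that contents remain.
3. Inspect by differential interference contrast, which reveals globules without dye.
4. Try a chemically different dye, since one can fail.
5. Assign nonproducers only when all three checks are negative. Lipid-stained droplets identify producers. Omit unresolved species, which could blur the expression contrast.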